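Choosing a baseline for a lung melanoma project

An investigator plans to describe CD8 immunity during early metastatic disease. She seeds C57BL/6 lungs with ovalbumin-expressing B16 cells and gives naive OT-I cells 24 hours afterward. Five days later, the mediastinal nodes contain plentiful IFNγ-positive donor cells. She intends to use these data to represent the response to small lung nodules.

These data probably reflect the inoculation itself, since cells that die on injection may activate antigen-presenting cells. Once nodules are established, they generally still trigger naive T cells but generate few IFNγ producers, even if the tumor is stable and the node uninvaded. A representative baseline is obtained as follows.

1. Most importantly, move the main transfer to about day 7. Retain day 1 as a positive control, and include unchallenged mice, a late group with invaded nodes, and a nonprogressing, noninvasive line.
2. Verify node status on transfer and harvest days by quantitative PCR for a melanoma transcript. Aggressive lines can invade during the second week.
3. In every group, read CD69 one day after transfer. Use companion animals five days after transfer for division and for intracellular IFNγ following five hours of peptide restimulation.

CD69 induction and division with little IFNγ point to incomplete differentiation despite adequate antigen. The supporting evidence is narrow and findings vary between laboratories, so pilot these time points with each new antigen or tumor site.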